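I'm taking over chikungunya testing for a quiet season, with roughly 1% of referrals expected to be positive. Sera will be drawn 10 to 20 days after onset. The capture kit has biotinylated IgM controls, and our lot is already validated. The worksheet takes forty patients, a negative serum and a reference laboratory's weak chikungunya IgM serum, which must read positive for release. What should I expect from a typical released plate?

Bleeding too early isn't a concern, since IgM is normally detectable by day ten.

I'll be trusting many blank wells, and the kit's controls take a shortcut to their signal. That can hide a breakdown when nothing else of known status travels the full path: biotinylated IgM stays positive while failed antigen or detection antibody erases the patients' signals.

But the reference serum does travel the full path. It needs both reagents, and being weak, it should also reveal a substantial partial loss. A dead plate couldn't be released.

At 1%, about two plates in three should contain no positive patient. I'll follow the worksheet and report those negatives as they stand.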